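A harsh treatment can spare the very feature that an assay detects. Two cases from today's reading show this.

The detergent Empigen strips loosely attached proteins from RNA, so one expects only direct contacts to remain. But the exon junction complex clamps shut around RNA and withstands it, and even an indirectly attached subunit still pulls RNA down.

Alkali separates DNA strands, which ought to ruin a sequencing preparation needing paired ones. Nevertheless, cleaned alkaline extracts of tuberculosis cultures can sequence well. Enough DNA persists or pairs again, by an unknown route.

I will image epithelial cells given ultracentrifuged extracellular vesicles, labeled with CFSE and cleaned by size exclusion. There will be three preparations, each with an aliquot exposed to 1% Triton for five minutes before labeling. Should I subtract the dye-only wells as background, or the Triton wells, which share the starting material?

Triton is my Empigen or alkali, and large, dye-reactive particles are what might persist. The resemblance supplies no mechanism: resistant vesicles and protein aggregates could both make puncta. Survival also hurts me, whereas it helped those assays. The treated wells can be nearly as bright as untreated ones, so subtracting them could erase my result.

I will subtract dye-only, and treat the Triton sample as an unknown even if the blanks are dark. Its residual is 100 × (treated − dye-only) / (untreated − dye-only). Before calling it a blank, I must check by particle counting, fluorescence and electron microscopy that its labeled particles were both destroyed and removed.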